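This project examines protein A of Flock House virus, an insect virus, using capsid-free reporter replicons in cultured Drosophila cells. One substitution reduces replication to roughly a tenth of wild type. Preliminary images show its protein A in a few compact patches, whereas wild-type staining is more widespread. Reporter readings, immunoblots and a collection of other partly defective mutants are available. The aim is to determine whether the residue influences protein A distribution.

The primary comparison will be against two equally impaired replicons mutated in functionally separate regions. Wild type alone cannot distinguish altered positioning from the consequences of making less RNA and protein.

Controls will qualify only if protein A abundance and replication match the test mutant at fixation. Replication will be the reporter signal divided by an early input reading, relative to that ratio for wild type. A polymerase-dead replicon will establish background and help identify a reading that precedes amplification.

All constructs will be imaged together at similar density with a mitochondrial costain. Patch distance from the nuclear outline and patch number will be summarized separately in randomly selected positive cells, then compared across independent experiments.

A change will count as specific only if the matched controls resemble wild type. This will not establish that it causes the replication defect.

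Nonreplicating plasmid expression will be secondary, because either outcome may differ during replication. The supporting evidence comes from hepatitis C and is mixed across laboratories, so a pilot will check that both controls behave consistently here.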